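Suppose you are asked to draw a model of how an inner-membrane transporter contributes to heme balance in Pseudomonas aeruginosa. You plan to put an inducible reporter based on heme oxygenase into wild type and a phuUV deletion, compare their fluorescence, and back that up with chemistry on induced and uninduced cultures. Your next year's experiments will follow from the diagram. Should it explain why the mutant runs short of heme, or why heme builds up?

Follow that plan and you will draw a shortage. With the reporter, this mutant has less heme than wild type. The chemistry agrees, the deficit remains without inducer, and wild type even grows normally. Yet take the reporter away and the mutant has more heme than wild type. You would spend your year explaining the wrong direction.

Why don't the controls save you? The promoter leaks, so your uninduced cells still make an enzyme that degrades heme. And your chemical assay faithfully measures those same altered cells. Nowhere have you looked at the deletion alone.

So add both strains carrying the empty vector. Grow them beside the induced and uninduced cultures, about four biological replicates each, with the same medium, heme supply and harvest time. Measure porphyrin fluorescence after heating in oxalic acid, subtract an unheated blank, and normalize to biomass. Now divide mutant by wild type within each condition. Some mutants keep their direction through this test. This one flips, so build your diagram around the excess in the empty-vector cells.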